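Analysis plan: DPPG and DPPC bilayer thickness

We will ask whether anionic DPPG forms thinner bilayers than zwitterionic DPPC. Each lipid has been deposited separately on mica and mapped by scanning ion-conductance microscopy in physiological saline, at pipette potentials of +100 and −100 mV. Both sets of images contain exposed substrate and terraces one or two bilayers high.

The primary outcome will be each lipid's first-to-second-bilayer step, because equally charged surfaces have equal pipette standoffs. Polarity-averaged heights above mica will not be compared. Standoff is largest near neutrality and shrinks with either sign of charge, so even the average could make DPPG seem thinner through charge alone. We will report h(−100) − h(+100) separately, as a nearly linear measure of charge relative to mica. Where terraces are too small, thickness will come from atomic force microscopy at about 100 pN or, as an estimate, from subtracting modelled standoff differences.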